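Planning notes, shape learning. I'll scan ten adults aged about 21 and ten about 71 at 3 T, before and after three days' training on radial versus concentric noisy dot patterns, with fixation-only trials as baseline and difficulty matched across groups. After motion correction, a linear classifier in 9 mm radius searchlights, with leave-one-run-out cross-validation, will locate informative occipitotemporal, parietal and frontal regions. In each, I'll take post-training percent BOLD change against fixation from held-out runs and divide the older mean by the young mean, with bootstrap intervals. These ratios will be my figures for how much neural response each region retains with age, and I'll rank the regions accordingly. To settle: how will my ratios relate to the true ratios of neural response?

Between neural activity and your final number lie several conversions. Activity signals to vessels, vessels dilate, flow outstrips oxygen consumption, and deoxyhaemoglobin is washed out. Percent BOLD change therefore depends on vascular reactivity, resting blood volume and oxygenation as well as on neurons. Roughly, each ratio you calculate is the neural ratio multiplied by the old-to-young ratio of this haemodynamic gain.

For your figures to hold, that second factor must be near one, and for the ranking to hold, it must vary less between regions than neural retention does. Neither is safe across fifty years of ageing. Reactivity commonly declines, plausibly by tens of percent as a rough estimate, and unevenly across cortex. For illustration, a region retaining all its neural response with a gain ratio of 0.7 would rank below one retaining 85% with a gain ratio of 0.9.

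Decoding can tolerate some loss of gain because it only needs distinguishable patterns, but your amplitude ratio inherits that loss directly. Subtracting fixation does not remove a multiplier, and neither matched difficulty nor held-out runs address it. The bootstrap intervals will simply surround the biased value.

Your ratios will most likely understate neural retention, by different amounts in different regions, so the ranking may also be wrong. Report them as BOLD ratios. To approach neural ratios, add a carbon dioxide calibration with arterial spin labelling, or at least use breath-hold responses or resting fluctuation amplitude as a regional correction, and see whether the ranking survives.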